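Dear student,

A poor nanopore library looks like a request for more DNA. With certain extracts, though, pipetting more reportedly harms the rapid preparation, because the elution buffer, possibly its azide, inhibits the reaction. A weak result can come from what surrounds the target, even when there is enough target.

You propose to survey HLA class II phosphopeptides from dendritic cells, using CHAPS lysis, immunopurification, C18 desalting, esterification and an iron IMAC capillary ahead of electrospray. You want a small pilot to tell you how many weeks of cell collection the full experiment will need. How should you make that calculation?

You would be reading low signal as low supply, in a sample that still holds processing reagents. If these hinder detection, extra input brings extra hindrance. Detergents and polymers could be your elution buffer: in class I work they survive C18 and probably suppress ionisation, while hydrophilic peptides can be lost. I suspect the same for class II, in which case you would budget weeks of needless collection.

Split the pilot between C18 and a hydrophilic interaction (HILIC) tip, with phosphopeptide standards added first. Load the HILIC tip in 90% acetonitrile with 20 mM ammonium formate, and elute with 50% acetonitrile/0.2% acetic acid. If I'm right, it should give more identifications, and you should calculate from that yield. Add 100 U/mL Benzonase and 2 mM MgCl₂ at lysis, since DNA can block the capillary, and esterify both halves for just 15 minutes, twice.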